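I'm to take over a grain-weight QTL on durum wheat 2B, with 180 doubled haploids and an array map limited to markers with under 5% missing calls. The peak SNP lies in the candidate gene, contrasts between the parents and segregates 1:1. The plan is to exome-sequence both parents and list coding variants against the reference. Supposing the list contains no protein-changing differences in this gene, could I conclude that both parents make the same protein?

I would be treating no reported difference as sameness, with just one indirect signal to say that there are two things to compare. A missing object generates no list of differences, and a similar object nearby can supply the signal that makes it seem present.

Here the similar object is the 2A homoeologue. If one parent has lost the 2B gene, a variants-only list could be empty there while the array still calls a genotype. I would declare the proteins identical when one parent makes none from that locus, and perhaps drop my best candidate.

Oilseed rape markers can contrast and segregate evenly inside a segment absent from one parent, probably by detecting the other subgenome. I don't know that this durum probe does so, but I can't count it as proof of presence.

I'll begin by putting the rejected markers back in physical order, looking for a cluster missing in one parent and the same ninety or so lines. Next I'll Sanger sequence a product amplified from both 2A and 2B, spanning bases that tell them apart. A-only peaks would suggest a loss, to be checked against read depth. I'll call the predicted proteins identical only if both parents show double peaks and have reads covering the 2B exons.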